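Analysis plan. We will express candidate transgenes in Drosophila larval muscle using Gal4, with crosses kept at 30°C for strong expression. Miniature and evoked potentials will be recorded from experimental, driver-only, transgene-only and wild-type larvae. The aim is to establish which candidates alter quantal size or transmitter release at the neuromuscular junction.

Each candidate will be tested against heterozygous driver-only larvae reared alongside it. At 30°C, a muscle driver alone can shrink quanta by over a third and raise quantal content by about half. We will therefore not also require a difference from driverless controls, because losing that compensation can restore wild-type quantal content. Wild type will serve to measure the driver's offset and check transgene-only larvae for leak. Since heat plus receptor impairment can itself defeat compensation, release phenotypes will be retested at 25°C, with expression verified.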